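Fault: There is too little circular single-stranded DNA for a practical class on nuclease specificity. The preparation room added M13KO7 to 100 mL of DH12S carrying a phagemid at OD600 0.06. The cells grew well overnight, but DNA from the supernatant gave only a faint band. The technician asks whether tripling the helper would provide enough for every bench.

The telling detail is OD600 0.06, which means that few cells were present for infection. That starting number governs yield, however thick the culture later becomes, and more helper achieves nothing once those cells are infected. Regrow the full 100 mL to OD600 0.6 and add about 1.4 × 10¹¹ pfu, an MOI of 3. Add kanamycin to 75 µg/mL after two hours, and avoid diluting, which can wipe out production. Expect several times more DNA, but compare equal volumes of both batches on a gel, because labs do not all agree.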